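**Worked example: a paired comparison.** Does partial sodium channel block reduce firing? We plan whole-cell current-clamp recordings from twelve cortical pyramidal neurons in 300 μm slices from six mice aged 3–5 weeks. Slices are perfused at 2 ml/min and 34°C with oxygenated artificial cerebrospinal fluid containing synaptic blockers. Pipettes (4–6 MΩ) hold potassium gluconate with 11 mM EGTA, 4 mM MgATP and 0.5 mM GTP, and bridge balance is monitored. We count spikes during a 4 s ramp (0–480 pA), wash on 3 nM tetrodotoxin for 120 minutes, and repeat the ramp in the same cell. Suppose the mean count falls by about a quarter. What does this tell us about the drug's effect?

The paired whole-cell design is best suited to drugs that act within minutes. It assumes that the neuron would have fired in the same way at the second measurement had nothing been added. That is often reasonable over 10–15 minutes, but this cell must remain unchanged for two hours at 34°C.

A 4–6 MΩ pipette exchanges small solutes with the soma within minutes and removes larger regulatory molecules more slowly. ATP and GTP replace only part of what is lost, while 11 mM EGTA alters calcium signalling and the afterhyperpolarisation. Over two hours, input resistance, resting potential and spike threshold can all drift, and the slice itself ages. Bridge balance corrects the voltage error across the pipette but detects few of these changes. Because only current above rheobase produces spikes, small drifts matter. As a rough illustration, a rheobase shift from 200 to 240 pA cuts the count by about a quarter if firing rises linearly above threshold. Drift of that size, in either direction, is entirely plausible.

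Tetrodotoxin at 3 nM should block an appreciable minority of sodium channels, so a real reduction is also plausible. However, every drug measurement is also the late measurement, and pairing cannot separate the two.

The result shows that firing fell during prolonged recording in tetrodotoxin, without establishing how much the drug contributed. Interleaved vehicle recordings of equal duration are needed, comparing the change between groups. A more practical alternative is to pre-incubate slices in drug or vehicle and measure each cell shortly after break-in, with the same solution still flowing.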